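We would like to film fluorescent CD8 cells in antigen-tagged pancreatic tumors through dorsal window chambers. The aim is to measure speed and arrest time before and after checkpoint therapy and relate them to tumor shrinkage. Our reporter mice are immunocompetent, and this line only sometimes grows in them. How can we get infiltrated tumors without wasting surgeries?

Pilot one 200 µg intraperitoneal dose of validated depleting anti-CD8 when you inject 2.5–5 million cells, and keep an undepleted arm in the therapy experiment. For one such pancreatic line, temporary depletion makes take dependable, and an infiltrate forms in windows as well as flanks. Plan imaging for roughly week three.

Compare take with isotype-treated mice, checking blood CD8 cells around day 3 and weekly thereafter. You want better take and a fall followed by near-complete recovery. Otherwise, rework the antibody, dose or delay within welfare limits.

A window full of moving cells does not establish that immunity is normal. In some models, short-lived immune blockade at implantation stops radiation plus anti-CTLA4 from curing tumors, although this is only a suspected risk three weeks after anti-CD8. Treat and film undepleted tumors of similar size, then stain tumor-specific CD8 cells from both arms for the residency marker CD103.

Once the pilot passes, book surgeries for both arms, and let the undepleted arm decide the therapy's fate if responses differ.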